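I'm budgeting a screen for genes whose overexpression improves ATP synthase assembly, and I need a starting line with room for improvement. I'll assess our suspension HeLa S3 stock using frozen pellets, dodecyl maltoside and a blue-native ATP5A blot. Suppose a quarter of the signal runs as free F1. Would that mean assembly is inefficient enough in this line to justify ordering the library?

That result alone wouldn't justify the order. Extracts like yours can give free F1 on blue-native gels, probably because the Coomassie separates some of it from Fo. You could end up screening for ways to finish an enzyme that was already complete in the cell.

First run one extract side by side on blue-native and high-resolution clear-native gels, with matching loads of 5–10 µg on 3–12% gradients with 3% stacks. Use the whole clear-native protocol, which omits Coomassie, has mixed anionic and neutral detergents in the cathode buffer, and adds one-tenth volume each of 50% glycerol and 0.1% Ponceau S to the sample. Probe both for ATP5A and compare their F1-to-holoenzyme ratios.

An unchanged ratio points to the cells or to freezing and extraction. A smaller clear-native ratio suggests that the blue-native method supplied some of your apparent room for improvement. If so, try remeasuring the baseline by clear-native PAGE before you buy the library.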